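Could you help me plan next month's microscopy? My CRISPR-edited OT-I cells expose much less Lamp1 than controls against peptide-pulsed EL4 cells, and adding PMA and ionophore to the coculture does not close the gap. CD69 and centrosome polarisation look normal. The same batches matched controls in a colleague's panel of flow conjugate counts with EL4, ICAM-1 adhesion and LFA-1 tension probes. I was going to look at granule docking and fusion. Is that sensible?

Yes, book the microscope. Failed drug rescue misleads when contact is untested, because the drugs substitute for receptor signalling while robust secretion still needs integrins to bind and pull. Neither CD69 nor centrosome position would reveal that failure. Your colleague's panel, however, shows that these very cells pair, adhere and pull normally, which makes the granules the right place to look.

I would begin by comparing granule numbers, granzyme B content and total Lamp1, since a depleted store could lower surface staining. Then label the granules and film them in cells meeting EL4 targets. If they stay scattered while the centrosome polarises, pursue transport.

If they arrive, switch to TIRF imaging on an activating surface, using a pH-sensitive granule reporter. Granules that approach the membrane without settling suggest a docking problem, while those that settle without opening suggest faulty priming or fusion. Finish by re-expressing the gene.

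Reports vary on how strongly secretion depends on contact, so check with unedited cells that your imaging surface supports release, comparing it with and without ICAM-1.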